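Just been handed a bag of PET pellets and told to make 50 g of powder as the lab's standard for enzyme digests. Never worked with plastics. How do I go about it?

Melt and quench the pellets, then grind them cold and sieve. Pellets are usually too crystalline for enzymes to digest well, and grinding alone won't reliably fix that. Start with about 100 g to allow for losses.

- Dry the pellets for 4 to 6 hours at 150 °C, since moisture breaks the chains during melting.
- Press small portions to under 1 mm thick between PTFE sheets at 280 °C for a minute or two, with fume extraction, then plunge them into ice water. They should come out clear, so remelt any white pieces.
- Dry the sheets, snip them into 5 mm flakes and save a few. Chill the rest in liquid nitrogen. Grind in a cryomill in short bursts, recooling between them. Warm grinding can turn digestible, mobile amorphous PET into a more resistant, rigid form without raising crystallinity. Wear a face shield, cryogenic gloves and a dust mask, ventilate well, and never seal liquid nitrogen in a jar.
- Sieve, keep the 100 to 500 µm fraction and regrind the oversize.
- Rinse with water, then ethanol, and dry at room temperature, because heat ages the powder.

Mix everything into one lot before aliquoting. Check it and the saved flakes in triplicate by first-heating DSC, aiming for under 10% crystallinity. The heat capacity step at the glass transition, divided by 0.405 J/(g·K), gives the mobile fraction, and the noncrystalline remainder is rigid. Both should match the flakes, with five percentage points as a provisional tolerance. DSC can miss surface damage, so also run a reference digest.

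Without a hot press, buying amorphous film to grind is easiest. Without a cryomill, a steel blade grinder with dry ice and a vented lid works, though slowly. Try 5 g first.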